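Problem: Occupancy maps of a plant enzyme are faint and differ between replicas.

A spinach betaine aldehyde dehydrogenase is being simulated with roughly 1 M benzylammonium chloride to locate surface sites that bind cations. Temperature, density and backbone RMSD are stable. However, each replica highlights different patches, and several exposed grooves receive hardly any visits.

Possible cause: Even charged aromatic probes can stack together, lowering the free concentration available for mapping.

Check: Look for long-lived clusters and a pronounced ring-centre radial distribution peak between 3.5 and 6 Å.

Remedy: If both appear, place a neutral dummy site at each ring's centre. Let it interact only with other dummies, through a Lennard-Jones term with Rmin = 12 Å and ε = 0.0001 kcal/mol. Rerun, drop the mixing period and rebuild the maps. These settings come from isoindoline alone, so confirm that your peak vanishes and the distribution approaches one.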